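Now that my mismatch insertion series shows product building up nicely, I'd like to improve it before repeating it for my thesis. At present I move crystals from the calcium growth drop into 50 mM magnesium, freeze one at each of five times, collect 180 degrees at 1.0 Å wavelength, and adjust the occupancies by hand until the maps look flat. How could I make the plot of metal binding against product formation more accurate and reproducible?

First establish which metal you are plotting. Calcium from the growth drop can remain the majority ion in catalytic site A even after a day's soak, though your crystals may exchange faster. Magnesium in nucleotide-binding site B does not prove exchange at A. Nor does product, which accumulates throughout the soak, whereas metal occupancy reflects the moment of freezing.

Then replace hand adjustment with one scripted occupancy protocol, applied to replicate crystals. Flat maps are subjective, and occupancy trades off against B factor.

1. Freeze at least three crystals per time, and add a zero point and a late plateau. Place any extra times where product rises fastest, and refine each crystal separately.

2. Standardize the soak. Use small crystals of similar thickness, fix the temperature, pH and drop volume, and rinse off free calcium in stabilizing solution first. Keep magnesium in the cryoprotectant and record time up to the plunge.

3. Measure the metal independently. Magnesium scatters much like water, and residual calcium can mimic higher occupancy. Collect 360 degrees at a modest, consistent dose, and add a pass near 1.9 Å on selected crystals, including late ones, to detect calcium anomalously. A parallel manganese series collected near 1.88 Å gives a much clearer measure of binding, but plot it separately because manganese promotes misincorporation.

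4. Refine everything from the same starting model, with shared free R flags and a common resolution cutoff for the comparison. Model substrate and product as grouped alternatives summing to one, tying the incorporated nucleotide to pyrophosphate unless the latter is visibly leaving. Model site A as calcium and magnesium alternatives summing to at most one, and refine site B separately. Keep metal occupancies independent of product so that you do not build in the correlation, and hold metal B factors near those of their ligands.

5. Test the numbers by starting from occupancies of 0.2, 0.5 and 0.8 and refining to convergence. If they disagree, scan fixed occupancies in steps of 0.05 and minimize the local difference density. Cross-check against omit peak heights at the new bond, normalized to a fully occupied DNA phosphorus.

6. Plot every crystal with uncertainty on both axes, and show product and each site's calcium and magnesium against time. Use replicate scatter for the errors, and treat differences below about 0.1 cautiously.

Run the script on your five existing datasets first, since that will show where the new crystals are best spent.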